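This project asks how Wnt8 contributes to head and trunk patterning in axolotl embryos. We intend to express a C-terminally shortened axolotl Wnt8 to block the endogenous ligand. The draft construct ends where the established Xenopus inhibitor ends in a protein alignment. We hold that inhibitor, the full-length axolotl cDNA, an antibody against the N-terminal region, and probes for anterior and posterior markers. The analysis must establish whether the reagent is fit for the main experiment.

**Rationale.** We will treat the endpoint as an experimental variable. A cut that works in one species can yield a poor inhibitor in another, even if the conserved cysteine is kept. Removing a further 12 residues improves the human WNT11 inhibitor but impairs its frog counterpart. With only the draft construct, we could mistake a weak reagent for a minor role of Wnt8.

**Constructs.** We will build the aligned truncation, one about 12 residues shorter, and two other neighbors in a single cloning round. Each will stop directly after native sequence, because a foreign tail can destroy activity.

**Delivery.** Siblings will receive equal doses of each candidate, full-length Wnt8 or the Xenopus inhibitor, and some will remain uninjected. We will compare mRNAs first. Because early Wnt8 excess can induce a second axis, matched plasmid injections will address later patterning.

**Abundance.** After confirming that all axolotl constructs contain the epitope, we will divide each western band by its loading control and express the result relative to full length. This measures accumulation and does not establish secretion or degradation rate.

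**Phenotype.** Embryos will be classed as anteriorized, normal, posteriorized or otherwise malformed. Inhibition should enlarge anterior territories at the expense of posterior ones, whereas late excess should reduce the head. The reference groups must confirm these directions. We will not pool the classes, since a total abnormality rate would also reward an active ligand.

**Selection.** We will advance the candidate that combines good accumulation with the clearest anteriorization, confirm the shift with markers, and attempt rescue with wild-type Wnt8. Its own pilot rates will determine sample size.

**Limits.** The evidence for differing endpoints comes from one Wnt11 ortholog pair overexpressed in frogs. It cannot predict which Wnt8 construct will win, and the aligned version may prove best.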